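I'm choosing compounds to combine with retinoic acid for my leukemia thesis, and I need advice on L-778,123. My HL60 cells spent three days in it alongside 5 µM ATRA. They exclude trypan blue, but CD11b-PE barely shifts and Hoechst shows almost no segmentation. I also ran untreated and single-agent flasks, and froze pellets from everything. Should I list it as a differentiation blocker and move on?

Extract RNA from those pellets and let RT-qPCR for ITGAM, ITGB2 and JAML decide. Sustained L-778,123 can leave differentiating cells unsegmented and CD11b-dim, so your two observations may be wrong together. Using a stable reference gene, calculate 2^(−ΔΔCt) relative to untreated cells. Strong, ATRA-like induction beyond the drug-only level means that the program is running, whereas absent induction supports your label. Next, treat fresh cultures for just 24 hours, wash away both agents, and compare them with similarly washed ATRA controls on Day 3. Surface CD11b and a respiratory burst provide confirmation, even without segmentation.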